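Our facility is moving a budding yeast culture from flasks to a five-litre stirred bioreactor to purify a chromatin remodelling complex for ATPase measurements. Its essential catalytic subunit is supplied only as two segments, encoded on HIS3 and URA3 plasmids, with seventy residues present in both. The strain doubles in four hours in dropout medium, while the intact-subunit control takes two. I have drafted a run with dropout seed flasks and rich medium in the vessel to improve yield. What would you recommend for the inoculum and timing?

Change the vessel medium first. It should lack histidine and uracil, as should every plate, seed flask and feed.

It may seem that an essential subunit secures both plasmids, but the cells only need its activity. The repeated coding region offers a route for recombination to restore the whole gene, after which one plasmid is enough. Intact subunit could then copurify with your complex and make its ATPase activity look more normal than it is.

The ratio of revertants to original cells rises by 2^[t(1/Tr − 1/Ts)] in t hours. If their doubling time Tr is two hours and the split strain's Ts is four, the enrichment is 64-fold per day. Selective seed flasks do not protect a rich-medium run that follows them.

1. Prepare 0.67% yeast nitrogen base with 2% glucose and supplements omitting histidine and uracil. Begin at 30°C.
2. Take a colony from a double-dropout plate into a 10 mL starter, then expand it to 300 mL at an OD600 of 1.0 in the same medium.
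3. Use 250 mL to start five litres at 0.05. The time required is Ts × log2(target OD/starting OD), so reaching 0.8 should take sixteen hours. Confirm the doubling time in the vessel, and investigate any unexpected acceleration.
4. Harvest while your growth curve is still logarithmic. Obtain extra biomass through more volume or additional runs.
5. Grow the intact-subunit control with both markers under identical conditions.
6. Before pooling batches, immunoblot each beside that control, using antibodies that detect both segments. Reject any batch with full-length subunit.

Continuous selection can keep intact protein below detection, probably by eliminating recombinants that shed a marker, but those retaining both would survive. Rapid reversion is thinly documented and recombination is only its likely explanation, so the blot is how you establish what happened in your own run.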